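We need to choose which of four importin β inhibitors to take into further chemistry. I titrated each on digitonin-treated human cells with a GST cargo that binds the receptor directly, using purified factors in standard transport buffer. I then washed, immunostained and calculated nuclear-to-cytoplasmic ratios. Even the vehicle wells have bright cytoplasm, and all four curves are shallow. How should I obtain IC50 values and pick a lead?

Repeat the measurement before fitting it. Bright cytoplasm after washing suggests cargo adsorbed to cell remnants. This compresses your ratios, and any compound that alters adsorption could be misranked.

Add 0.01% Triton X-100 to every reaction, including vehicle. Nuclei can tolerate this trace, which may clear background slightly better than 1% BSA. Substituting 0.1% BSA out of caution may leave the problem untouched.

The supporting evidence is sparse, so first image Triton, 1% BSA and unblocked wells identically. Take the lowest background at which nuclei, after a full incubation, exclude cargo-sized dextran and anti-PARP applied without further permeabilization. Confirm that 0.25% Triton allows staining, and check integrity at each compound's highest dose too.

Then titrate against cargo, importin β1 and NTF2 at 1 µM each, with 2 µM Ran and regenerating energy, for 60 minutes at room temperature. Wash, fix and quantify at least 30 cells per dose. Check that omitting receptor or energy prevents accumulation. Scale ratios between the vehicle and receptor-free controls, fit logistic curves, and rank the IC50 values across independent repeats.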